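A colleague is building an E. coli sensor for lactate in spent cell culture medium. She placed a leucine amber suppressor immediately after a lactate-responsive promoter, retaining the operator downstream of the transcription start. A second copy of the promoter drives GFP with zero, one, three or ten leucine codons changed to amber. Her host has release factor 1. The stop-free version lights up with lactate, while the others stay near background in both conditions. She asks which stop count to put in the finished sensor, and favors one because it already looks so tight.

Most people would take the single-stop version and add more lactate to lift its signal. However, a reporter that never turns on says little about tightness, and these data cannot rank the variants. Her tRNA is transcribed with the operator attached to its 5′ end. That extension can eliminate suppressor activity, and RNase P cannot be counted on to remove it. She needs a working tRNA first.

1. Retain the operator positions, since repression depends on them.
2. Insert a hammerhead ribozyme after the transcribed operator. It can cut itself despite the extra RNA upstream.
3. Fuse the mature tRNA so that the cut lands immediately before its first nucleotide. This is the critical junction, because any spacer or scar would stay on the tRNA. Make the ribozyme's 5′ arm complementary to the first several tRNA bases.
4. Add a processable 3′ trailer and a terminator.
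5. Using the single-stop reporter, compare the old and new cassettes with and without lactate. Include a constitutive suppressor to check the reporter and a catalytically dead ribozyme to check that recovery depends on cutting.
6. Once suppression works, repeat the stop series and record fluorescence per optical density.

For each variant, leak reduction is the stop-free uninduced signal divided by the variant's uninduced signal. Retention is the variant's induced signal divided by the stop-free induced signal. She should take the fewest stops that meet her leak limit. In this host, she can expect one to three to lower leak severalfold at the cost of about half the output, whereas ten will sacrifice most of it. Variants whose uninduced readings match reporter-free cells need a more sensitive assay to separate them.

The repair has not been established across promoters and tRNAs, so step 5 matters. Using a native tRNA leader instead would be an untested approach.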